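Does waiting longer give a clearer result? Gels carrying bone precursor cells, mineralized in culture and implanted in mice without a bone-inducing factor, can lose their mineral within weeks, possibly because retained growth factors act only briefly. Late scans may find nothing.

Similarly, silenced yeast DNA strongly excludes an introduced polymerase soon after induction, but leaks with continued exposure, possibly through brief openings. Long induction makes the protection look slight. Each method has an informative period that passes.

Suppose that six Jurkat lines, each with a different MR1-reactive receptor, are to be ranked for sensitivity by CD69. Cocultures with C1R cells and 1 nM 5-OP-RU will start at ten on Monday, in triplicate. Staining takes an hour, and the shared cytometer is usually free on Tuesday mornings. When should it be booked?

The booking threatens to decide how long a response runs, and long runs can erase early contrasts. As with the yeast, the low signal creeps upward: by Tuesday, weaker receptors may have joined stronger ones on the CD69 plateau, collapsing the ranking into ties. Unlike the mineral, the signal would still be bright, giving no warning.

Book three o'clock on Monday, and stop all cocultures at two. A 4-hour reading can separate receptors that differ about tenfold in early sensitivity yet match overnight. Stop the vehicle and anti-CD3 controls then too. This interval rests on limited evidence, so check beforehand that the strongest line is still rising at that point.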